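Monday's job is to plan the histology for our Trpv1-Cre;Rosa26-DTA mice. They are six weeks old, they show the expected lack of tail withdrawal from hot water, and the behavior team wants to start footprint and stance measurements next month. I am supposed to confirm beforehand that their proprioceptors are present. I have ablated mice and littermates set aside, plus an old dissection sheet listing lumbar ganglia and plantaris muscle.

Which proprioceptors could this cross actually kill? Any that ever made enough Cre. Around one in twenty express Trpv1 in late embryos, and cumulative recombination could be higher. That lineage supplies back muscles and contacts median motor column neurons. The plantaris gets a molecularly different set, so it would pass either way.

The lumbar count is hardly better. The drop I see will be the subtype's share multiplied by the proportion killed. Back-type cells are about 10% of proprioceptors at L3-L4 and 60% in the mid-thorax, so destroying half means drops of 5% and 30%. I would never trust the first. Changing the dissection matters more than anything I do at the microscope.

First, I will take T6-T9 and L3-L4 ganglia into separate wells from both genotypes. I will count parvalbumin cells per ganglion and co-stain for Runx3, because some touch neurons also contain parvalbumin.

Second, I will process erector spinae alongside the plantaris for VGLUT1 and neurofilament, counting innervated spindles and tendon organs in equivalent regions. I need raw totals. Early afferent death could prevent spindles from forming, leaving the remainder fully innervated.

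Third, I will stain thoracic and lumbar cord for ChAT and VGLUT1 and score boutons on motor neuron somata and proximal dendrites by column. At lumbar levels, the limb-supplying lateral column gives me a comparison on the same section.

If things are borderline, I can combine parvalbumin with hybridization for Tox for back cells, C1ql2 for abdominal cells, or Gabrg1 plus Efna5 for limb cells. Those are perinatal markers, so they must first work in my six-week controls.

I do not know how much killing to expect. Staining for TRPV1 now would not reveal the lineage, so I will request a reporter cross and measure labeling by level. If back endings and median column boutons are depleted, I will tell the team that any stance change could have a proprioceptive contribution.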